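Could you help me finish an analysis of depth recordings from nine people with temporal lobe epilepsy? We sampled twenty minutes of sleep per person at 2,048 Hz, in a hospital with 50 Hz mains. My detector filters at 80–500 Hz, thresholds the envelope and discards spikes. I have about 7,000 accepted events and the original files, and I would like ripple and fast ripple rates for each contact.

Measure every event's frequency in the original files, searching below 80 Hz as well as above. Brief bursts have broad spectra, so a strong 70 Hz burst can trigger your detector despite a steep filter. Being a real oscillation, it also passes spike rejection. Such events could make up a fifth of your total, though you need to measure your own share.

1. Cut one unfiltered second around each detection.
2. Compute a Stockwell transform and read its power when the filtered trace's Hilbert envelope is largest.
3. Locate the peak between 60 and 500 Hz. Look higher too, since peaks there suggest artifacts.
4. Find the minimum between 40 Hz and the peak. Throughout the envelope's half-maximum width, require this trough to be under 0.8 times peak power, and the peak to exceed half the nearest maximum below the trough. Calibrate these provisional thresholds visually.
5. Report three rates per contact: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz.

Finally, plot each patient's peaks. If they crowd against 60 Hz, lower both search floors as far as line noise allows.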